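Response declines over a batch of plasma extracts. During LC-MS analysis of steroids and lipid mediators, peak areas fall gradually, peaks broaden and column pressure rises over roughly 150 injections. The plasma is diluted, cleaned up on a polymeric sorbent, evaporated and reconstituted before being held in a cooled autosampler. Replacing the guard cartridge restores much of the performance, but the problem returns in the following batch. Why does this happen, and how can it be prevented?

Matrix is accumulating on the guard, most likely phospholipids and residual protein. Dilution removes neither, and polymeric sorbents readily carry lipids into the eluate. Particles forming in the chilled extracts are the next suspect, followed by a gradient wash too weak to clear each injection.

Precipitate the plasma with three to four volumes of cold acetonitrile, spin, and dilute the supernatant to about 10% organic before SPE. Try eluting with acetonitrile or methyl formate, which generally carry over less phospholipid than methanol. Chill reconstituted extracts to autosampler temperature, spin at 15,000 g for ten minutes and transfer the supernatant. End each gradient with about five column volumes of 1:1 isopropanol and acetonitrile, reducing flow if pressure requires it.

To see which change matters, compare old and new preparations of one pool while monitoring precursors of m/z 184 in positive mode. A strong signal, with pressure relieved by isopropanol, points to lipids. Pressure that survives washing suggests protein or particles, and a pellet after overnight chilling implicates the reconstituted extract. If areas stay low with a new guard, clean the source.

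Should fouling persist, try a phospholipid removal plate, checking recovery of the acidic lipid mediators first. Meanwhile, inject less if sensitivity allows and change the guard before the point where QCs begin to drift.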